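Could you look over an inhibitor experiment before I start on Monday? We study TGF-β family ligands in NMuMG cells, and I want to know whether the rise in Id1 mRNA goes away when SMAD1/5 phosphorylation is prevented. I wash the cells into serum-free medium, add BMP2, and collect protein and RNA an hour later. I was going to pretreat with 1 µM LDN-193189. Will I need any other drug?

No, your plan is sound. A second drug becomes necessary when TGF-β itself drives SMAD1/5 phosphorylation, because part of that response escapes LDN-193189 until a little SB-431542 is included. You are stimulating with BMP2, whose type I receptors LDN-193189 inhibits directly, so there is no TGFBR1 contribution to remove.

Go ahead at 1 µM, comparing unstimulated cells, BMP2 with vehicle, and BMP2 with inhibitor. Keep the solvent concentration equal throughout. Confirm on the blot that the induced phospho-SMAD1/5 is gone, and then measure Id1 in the matching RNA.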